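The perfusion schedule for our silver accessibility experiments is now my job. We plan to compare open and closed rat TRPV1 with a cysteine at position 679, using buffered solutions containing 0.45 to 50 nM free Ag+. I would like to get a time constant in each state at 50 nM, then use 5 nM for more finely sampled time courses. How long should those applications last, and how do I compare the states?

The natural first move is to allow ten times longer for a tenth of the silver. Is there anything here to stop me?

The case that gives me pause is millimolar MTSEA at this same residue in closed channels. Raising its pH from 7.4 to about 10 leaves a tenth or less of the charged form, yet modification continues at half speed, with near saturation the likeliest reason. For that reagent I would want a dilution at fixed pH before predicting anything.

But my probe is Ag+, and my highest free concentration is 50 nM. Up to that level, modification of cysteine 679 is proportional to concentration in both open and closed channels. The whole planned range qualifies, so the simple calculation stands.

For each state I will take the time constant τ, corrected for rundown, and calculate k = 1/(τC). C must be free silver, since the buffered total would give the wrong constant. I will compare accessibility using the open-to-closed ratio of k, and schedule ten times the cumulative exposure at 5 nM that I use at 50 nM.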